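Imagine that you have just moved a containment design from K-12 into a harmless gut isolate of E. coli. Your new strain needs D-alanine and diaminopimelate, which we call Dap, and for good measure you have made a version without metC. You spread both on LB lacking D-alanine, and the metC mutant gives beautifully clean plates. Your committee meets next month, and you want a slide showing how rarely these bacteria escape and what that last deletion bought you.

Before you draw that slide, think about what those supplements build. They build the wall. A mutant that scrapes together a little D-alanine may have escaped your safeguard and still burst on LB. Give it osmotic support and you may count around ten times as many escapees. Your metC advantage may disappear too. So you measure on both media.

Start with two bottles. One holds 75 grams per liter of brain-heart infusion and 20 of agar. The other holds 200 grams per liter of sucrose and 10 millimolar magnesium sulfate. Autoclave them apart and mix them half and half.

Now pour four kinds of plate from that mixture, and four from LB. Your viable-count plates get D-alanine at 200 micrograms per milliliter and Dap at 50. The others lack one, the other, or both. Why recheck Dap? Because a new background can shift escape by orders of magnitude, and any new deletion can affect either requirement.

Wash independent cultures, parent included, and put every culture on both media at 37 degrees Celsius. Keep counting until the stragglers stop arriving. Then restreak each candidate on the selective medium where you found it. Move a fragile one to LB and you may wrongly throw it out.

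Your frequency is confirmed escapees over viable cells plated. If nothing grows, your 95 percent upper bound is three over cells plated, so plate enough to beat your target. Show frequencies and strain ratios for each medium, with confidence intervals, and stake your claim on the highest frequency.

Be frank with your committee. The tenfold figure comes from a handful of strains, and these media differ nutritionally, so bursting is only the likely explanation. And test persistence in the gut separately. Methionine in rich plates represses metC, so that deletion could still earn its place where methionine runs short.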